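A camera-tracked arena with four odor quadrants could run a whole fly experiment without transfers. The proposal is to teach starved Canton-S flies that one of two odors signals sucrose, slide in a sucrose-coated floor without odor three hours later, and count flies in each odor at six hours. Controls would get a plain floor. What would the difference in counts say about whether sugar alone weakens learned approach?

Start with the counts. If R flies choose the rewarded odor and U choose the other, the score is S = (R − U)/(R + U). Innate odor bias raises S for one reward assignment and lowers it for the opposite assignment, so average the two for each replicate.

The loss is then D = S(plain) − S(sucrose). However, D belongs to the container where the sugar was given. In hungry Canton-S flies, it is positive for odor-free agar housing vials, sometimes equaling the whole learned score, but about zero for T-maze tubes. The rule is not established for this arena. If the arena acts like those tubes, a memory that can be weakened would look resistant.

You therefore need both D(arena) and D(vial). At three hours, give five minutes of dried sucrose or plain paper, without odor, in either the arena or vials of 1% agar. Rest all flies on sugar-free agar until testing. Aim for ten replicates per condition, and confirm that controls remember.

If neither container shows a loss, check starvation, feeding and stray odors. If both do, keep the arena. If only vials do, give the sugar in vials.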